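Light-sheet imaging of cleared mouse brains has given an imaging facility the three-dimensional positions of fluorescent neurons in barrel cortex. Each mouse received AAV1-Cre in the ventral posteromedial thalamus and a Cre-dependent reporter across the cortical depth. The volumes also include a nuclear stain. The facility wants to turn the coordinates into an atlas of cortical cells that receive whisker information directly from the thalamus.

Compare the cells' laminar distribution with those of thalamic terminals and a conventional retrograde tracer before building the atlas.

The reason follows from how a cell becomes fluorescent. Either Cre reaches it from a thalamic axon, or its own axon collects AAV1 in the thalamus. Accepting every cell ignores the second route, while assuming the heavy feedback projection wins can greatly overstate it. In rats, AAV1-Flpo at 7 × 10^12 vg/mL in the external globus pallidus, with a Flp-dependent striatal reporter, appears to label mainly recipients despite a massive return pathway. Experience differs among laboratories, so this pathway needs its own test.

Here, terminals favor layer 4, whereas feedback neurons lie mainly in layer 6. Define each pattern by layer 4/(layer 4 + layer 6). Call this fraction v for all virally labeled cells, t for retrograde cells and a for transsynaptic cells. If a share r is retrograde, then v = rt + (1 − r)a. Since a cannot exceed 1, it follows that r ≤ (1 − v)/(1 − t).

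1. Allow more than two weeks for reporter expression.
2. In comparison mice, inject FluoroGold at the same thalamic site at least four days before perfusion. Use sections if clearing removes its signal.
3. Label thalamic axons separately, verify their boutons with VGluT2, and confirm that the two reference patterns differ. Identical patterns would reveal nothing.
4. Outline layers using the nuclear stain, and pair equal volumes within the reporter's spread.
5. Count somata and calculate fractions by animal. A v near t suggests retrograde labeling, while a strong shift toward the terminals supports transsynaptic spread.
6. Calculate the ceiling, which covers only the counted layers. It assumes that retrograde virus samples cells like the tracer and that the reporter works equally in both layers, so check a constitutive reporter with the same capsid.

If the shift is strong, call the cells putative recipients. Individual connections still require optogenetic recording.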